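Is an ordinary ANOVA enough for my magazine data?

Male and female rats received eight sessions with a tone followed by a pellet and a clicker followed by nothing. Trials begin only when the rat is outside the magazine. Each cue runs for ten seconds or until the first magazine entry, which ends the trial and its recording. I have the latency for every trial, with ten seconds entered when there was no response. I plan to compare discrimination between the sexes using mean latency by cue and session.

Yes, your plan fits this task. A single magazine measure causes trouble when rats can behave freely throughout a cue. Some then express learning by staying, some by returning repeatedly and some by arriving early, so you would report time, entries and latency and combine them within each animal.

In your procedure, the first entry ends the trial. No rat can accumulate time inside during the cue or make a second visit. The entry count is either zero or one, and the latency already tells you which. There is no other measure in which discrimination could be hiding, and a composite would only repackage what you have.

Average latency for each rat, cue and session. Run the mixed ANOVA with sex between subjects and cue and session within subjects. Shorter latencies to the tone indicate discrimination, the sex × cue interaction tests whether its size differs, and the three-way interaction tests whether it develops differently. As usual, check residuals and sphericity, and say how often trials reached the ten-second ceiling.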